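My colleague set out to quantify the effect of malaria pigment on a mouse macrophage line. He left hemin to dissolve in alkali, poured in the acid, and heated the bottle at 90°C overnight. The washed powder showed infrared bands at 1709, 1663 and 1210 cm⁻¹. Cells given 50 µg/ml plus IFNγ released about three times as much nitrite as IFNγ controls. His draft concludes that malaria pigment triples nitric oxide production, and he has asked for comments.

The conclusion is premature, chiefly because crystal size is unknown. Sudden acidification, no stirring and high heat favor aggregates of crystallites around 0.1 µm, whereas parasites make crystals of 0.5–1 µm. Both show those infrared bands. At his dose, nanocrystals can give a threefold response where parasite-sized synthetic crystals give twofold, doubling the apparent increase. Extra surface area is the probable explanation, but activity does not scale in proportion, so he cannot correct the number arithmetically.

I recommend the following work.

1. Prepare a new batch by gently stirring 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes. Still stirring, drip in propionic acid over 20 minutes to about pH 4. Leave it unstirred at 70°C for 18 hours.

2. Give the solid three three-hour washes in 0.1 M sodium bicarbonate, alternating with water. Follow with three rounds of methanol and water, and vacuum-dry over phosphorus pentoxide.

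3. Accept the batch only if scanning electron microscopy shows uniform 0.8–1.0 µm crystals and the Cu Kα (031) and (131) diffraction peaks are about 0.3° wide at half maximum, allowing for instrumental broadening. Widths near 0.8° signal nanocrystals. Imaging is essential because oversized crystals also give sharp peaks.

4. Assay old and new batches together at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. Divide 24-hour nitrite from the combined treatment by that from IFNγ alone. Crystals by themselves should leave nitrite unchanged.

5. Compare the accepted batch with natural pigment at equal heme doses.

His claim depends on that last comparison. Lipid-bearing natural pigment can be more active than acid-precipitated hemozoin, although the evidence is narrow and lacks crystal sizes. His powder might therefore exceed a proper synthetic batch and still fall short of real pigment. For now, the draft should attribute the tripling only to his preparation.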